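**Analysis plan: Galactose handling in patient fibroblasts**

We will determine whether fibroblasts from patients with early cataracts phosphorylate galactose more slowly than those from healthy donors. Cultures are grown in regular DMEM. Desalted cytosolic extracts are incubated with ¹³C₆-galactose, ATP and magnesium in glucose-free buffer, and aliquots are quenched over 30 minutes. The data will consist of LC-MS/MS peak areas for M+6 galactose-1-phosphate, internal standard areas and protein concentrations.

Omitting glucose is a concern when intact fibroblasts must build glycosphingolipids from labeled galactose. There, restriction reportedly reduces labeling, probably by limiting energy and building blocks, and 25 mM glucose is preferred. Lipids with two hexoses also appear mostly at M+12.

Our reaction uses desalted extract with ATP supplied, so it does not rely on glucose metabolism. Its product contains a single hexose. We will therefore retain the glucose-free buffer and quantify M+6 in the standard way.

The singly charged precursor will be set 6.02 above that of unlabeled galactose-1-phosphate. Peak areas will be divided by the internal standard area and converted to amounts with a calibration curve. After subtracting the time-zero blank, we will fit product against time over the linear range. Activity will equal that slope divided by the protein in the reaction, expressed in nanomoles per minute per milligram.

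Reactions lacking ATP will establish the background, and two extract concentrations will check that rate scales with protein. Technical replicates will be averaged before patients and controls are compared, with the donor as the unit of analysis.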